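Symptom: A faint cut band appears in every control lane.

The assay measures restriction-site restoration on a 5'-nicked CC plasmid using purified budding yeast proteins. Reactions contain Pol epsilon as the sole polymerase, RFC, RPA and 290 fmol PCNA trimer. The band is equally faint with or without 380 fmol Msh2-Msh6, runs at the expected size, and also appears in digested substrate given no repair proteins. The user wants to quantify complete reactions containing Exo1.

Subtract the faint band as an ordinary background. That would be unsafe with abundant Pol delta, which makes displacement product with a slow, flap-bearing fragment. There, Msh2-Msh6 in slight excess over PCNA nearly erases the signal through PCNA interaction, without needing the mispair, until a nuclease restores product. These reactions use Pol epsilon, which does not displace strands, so there is no such signal to suppress and no dip to expect. The band is already present in the substrate. Calculate the cut fraction in each lane and deduct the control value.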